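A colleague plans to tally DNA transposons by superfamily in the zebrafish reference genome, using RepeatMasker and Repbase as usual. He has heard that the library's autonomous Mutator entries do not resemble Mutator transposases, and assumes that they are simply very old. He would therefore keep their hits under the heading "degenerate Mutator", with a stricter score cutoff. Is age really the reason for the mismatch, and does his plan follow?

The mismatch is real. These entries have badly broken reading frames, and they neither match nor align with transposases of Mutator-like elements (MULEs). The reason is less certain. Misidentification is the likely explanation, although decay beyond recognition remains possible. His heading would present the less likely account as fact, potentially for thousands of copies. A stricter cutoff won't help, because surviving hits carry the same label.

He should search six-frame translations of each consensus against trusted transposases from varied MULEs and other superfamilies, hAT and P included, with the tested entries excluded. Known MULEs, intact and decayed and likewise withheld, should run alongside. If these also go undetected, his non-matches cannot show mislabelling. For possible nonautonomous families, he can first try matching termini and target site duplication length to a validated family.

The plan should be revised to count as Mutator only families with a catalytic DDE domain closest to MULEs or a clear link to a validated one. He should reassign clear matches to other superfamilies, list the rest as unconfirmed, and write "none confirmed" if no family passes.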